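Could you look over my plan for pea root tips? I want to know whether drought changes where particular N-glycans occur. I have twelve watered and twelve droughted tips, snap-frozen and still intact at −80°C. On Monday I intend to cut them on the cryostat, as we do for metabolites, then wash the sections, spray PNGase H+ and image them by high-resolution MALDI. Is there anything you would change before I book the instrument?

Yes, fix the tips and embed them in paraffin. Unfixed plant cryosections can yield no N-glycans at all, probably because glycoproteins wash away or their glycans stay inaccessible. Freezing at harvest is fine if fixation follows.

Fix in 10% formalin for 24 hours, rinse, dehydrate through ethanol, clear in xylene and embed. Mount 7 µm sections from both treatments on one indium tin oxide slide. Heat at 60°C for an hour, dewax, rehydrate and steam for 30 minutes in citraconic buffer near pH 3.

Dry the slide directly in a desiccator. Skip the customary water exchange, because PNGase H+ works best near pH 2.6. Spray the enzyme at about 100 U/mL, incubate in a humid chamber for two hours at 37°C, apply CHCA and image in positive mode.

The evidence comes from limited nodule work, and results differ between labs, so try one tip first. Look for xylosylated and core-fucosylated glycans as sodium adducts within 3 ppm. If almost none appear, check fixation, retrieval and acidity.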